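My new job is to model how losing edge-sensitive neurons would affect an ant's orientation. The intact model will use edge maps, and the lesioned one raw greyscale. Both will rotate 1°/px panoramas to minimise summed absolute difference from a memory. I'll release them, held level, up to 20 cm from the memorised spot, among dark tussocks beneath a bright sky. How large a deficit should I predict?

I should list what this lesion really takes away. The edge stage finds boundaries, but it also silences anything uniform, so deleting it removes two functions. In a comparison that totals differences, letting a very strong background back in can swamp the useful signal. The resulting failure says little about the function I meant to study.

For my ant, the returning background is the sky. The lesioned model will probably steer by the outlines of the closest plants, and those change bearing most at a new release point. So I predict a substantial deficit at the larger offsets, and I can see myself wrongly writing that orientation requires edge detection.

I need a third model that retains intensities but has sky pixels set to zero, in both memory and current view. I'll use the renderer's mask, look over it, and make sure that zero really is closer to the terrain's brightness. At 1°/px, pixels treated this way can equal edges and surpass wavelet details, holding out to roughly 25 cm. That figure has only slender support from simulation, but it suggests that my deficit could disappear across the whole release range. I'll report all three models, counting errors above 22.5° as failures, and attribute to edge extraction only its margin over the sky-zeroed one.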